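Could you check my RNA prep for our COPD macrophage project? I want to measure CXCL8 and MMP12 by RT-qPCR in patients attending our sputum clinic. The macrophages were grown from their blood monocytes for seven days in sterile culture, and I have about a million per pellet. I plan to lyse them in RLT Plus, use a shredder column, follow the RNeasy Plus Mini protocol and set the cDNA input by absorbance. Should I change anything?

Your plan is fine as written. Extra disruption matters when cells come from sputum itself, where bacteria probably survive lysis and their DNA escapes the gDNA eliminator. Those samples benefit from vortexing with small ceramic beads before the column. Your macrophages came from blood and grew in sterile culture, so there are no bacteria to break open. Lyse and shred them, pass the lysate through the eliminator, and purify the RNA normally. Set your input by absorbance and include the usual control without reverse transcriptase to check for human genomic DNA.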